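This method is for choosing a working dose of the GCN2 inhibitor A-92 by western blot in stressed cells. GCN2 autophosphorylation at Thr899 looks like the most direct readout, but it can understate inhibition. In human U2OS cells exposed to UVC, about 5 µM A-92 prevents the rise in phospho-eIF2α (Ser51) while leaving the Thr899 band largely intact. About four times that dose raises phospho-eIF2α even without irradiation. Waiting for the Thr899 band to fade therefore risks overdosing or dismissing an effective drug.

One possibility is that slight residual GCN2 activity sustains autophosphorylation but cannot keep eIF2α phosphorylated against phosphatases. Alternatively, Thr899 may be phosphorylated before the drug acts and then lose its phosphate slowly, in which case pretreatment might remove the mismatch.

Results differ between labs, so check for the mismatch in your own cells. Run vehicle and twofold steps of A-92, for example from 1.25 to 20 µM, with and without your stimulus, and blot for phosphorylated and total forms of both eIF2α and GCN2. Look for doses at which phospho-eIF2α falls while the Thr899 band persists.

Match the stimulus and timing of your main experiment. One setup for U2OS cells is 20 mJ/cm² of 254 nm light followed by two hours with the drug. Include both readouts with other cell lines, stresses, schedules or GCN2 inhibitors too, as the extra blot costs little.

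For each lane, calculate R, the ratio of phosphorylated to total eIF2α. The fraction of the response remaining is (R with stress and drug − R with vehicle alone) / (R with stress and vehicle − R with vehicle alone).

Include GCN2 knockout or knockdown cells to show how much of the response depends on GCN2. The UVC-induced rise in U2OS cells is GCN2-dependent, but PERK, PKR and HRI also phosphorylate Ser51. If your stimulus activates them, aim for the level in stressed GCN2-deficient cells instead of baseline. Some UVC-induced stress granules form in U2OS cells even without GCN2, so leftover granules alone do not justify more drug.

If both phosphorylation signals fall together, either can guide dosing. Otherwise, first try the lowest dose that brings the remaining fraction near zero, or to your GCN2-deficient target, while its drug-only lane stays at baseline. Start with that dose even if the Thr899 band remains strong.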